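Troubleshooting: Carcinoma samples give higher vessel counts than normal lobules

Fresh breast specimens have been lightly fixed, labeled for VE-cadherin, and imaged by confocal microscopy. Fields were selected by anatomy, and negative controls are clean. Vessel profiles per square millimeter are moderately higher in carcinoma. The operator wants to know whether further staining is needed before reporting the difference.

Report the difference, using one density per specimen and a confidence interval. A spurious increase can arise with CD31, which detects carcinoma vessels but may miss most normal lobular capillaries. Those capillaries carry CD36, so CD31-based work calls for counting validated vessels with either marker.

Here the label is VE-cadherin, which reveals both vessel types in confocal imaging, so no extra marker is needed. Marker findings vary between laboratories, so confirm in the existing images that lobular capillaries are outlined. Revalidate VE-cadherin if you move to paraffin sections.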